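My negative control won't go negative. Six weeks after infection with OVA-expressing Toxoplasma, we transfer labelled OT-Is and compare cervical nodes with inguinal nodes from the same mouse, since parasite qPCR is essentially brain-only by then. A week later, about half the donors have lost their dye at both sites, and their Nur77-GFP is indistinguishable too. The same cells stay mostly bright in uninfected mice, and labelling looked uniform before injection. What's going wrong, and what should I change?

Your inguinal node isn't a true negative. In chronic Toxoplasma infection it can hold as many divided OT-Is as the cervical nodes, even with parasite DNA essentially confined to the brain. A week is ample time to divide in one place and recirculate, and antigen may also persist from the acute infection. Your uniform labelling and bright cells in uninfected mice argue against a dye problem.

The negative you need is mice infected for the same time with the parental strain lacking OVA, since uninfected mice can't control for inflammation-driven bystander division. Set those up now, given the six week wait. Gate donors by congenic marker, set the fully diluted gate on unlabelled host CD8s, and compare the percentage fully diluted between strains for each node type. A reproducible excess with OVA shows antigen dependence.

Let the dye decide. At day seven, Nur77-GFP in culture-expanded OT-Is can look the same with and without OVA despite a severalfold difference in dye dilution. The reason is uncertain, and it may work with naive cells or earlier harvests, but trust it only once it separates OVA from parental infection.

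Meanwhile, co-transfer congenically distinct, labelled CD8s of irrelevant specificity, such as P14, prepared like your OT-Is, into your existing mice. Bystander division is less likely, particularly with sorted CD44-low donors, and if these stay bright while OT-Is divide, the response is antigen-specific.

To find where recognition happens, harvest earlier. Transfer about a million naive OT-Is, read GFP and CD69 in undivided donors at 18 to 24 hours, and read the first divisions at 48 to 72 hours. Keep deep cervical, superficial cervical, inguinal nodes and spleen separate, since pooling can dilute a deep cervical signal. If activation starts in the cervical nodes and only later appears elsewhere, recirculation explains your result.

If you need longer, block egress with FTY720 at about 1 mg/kg daily, starting several hours after transfer so that donors can seed the nodes first. Confirm that blood lymphocytes have dropped, and keep the course short, as it can compromise parasite control.

If inguinal donors activate on day one or divide under FTY720 above parental controls, suspect real antigen outside the brain. Toxoplasma also encysts in skeletal muscle, and qPCR can miss sparse parasites and says nothing about antigen carried by dendritic cells. Test hindlimb and abdominal wall muscle, and treat the inguinal node as a comparison site.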